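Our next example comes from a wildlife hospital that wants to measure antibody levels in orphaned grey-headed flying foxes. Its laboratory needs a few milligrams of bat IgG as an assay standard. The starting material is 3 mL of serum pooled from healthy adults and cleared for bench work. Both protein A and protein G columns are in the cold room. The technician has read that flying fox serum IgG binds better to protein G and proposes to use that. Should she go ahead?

She should. Recall when published advice of this kind misleads us. It happens when someone carries a result from polyclonal serum over to a recombinant antibody, which has a single subclass with its own preferences. Recombinant black flying fox IgG1, for example, purifies on protein A too. With such a construct, you would choose from its subclass and the contact residues in its Fc.

Now look at what is in her tube. It is flying fox serum, and she wants its total IgG. The published material matches hers, so protein G is the better-supported choice. There is no single Fc to align, and knowing that one subclass binds protein A gives her no assurance about the rest.

So she follows the ordinary procedure. She clears the serum by centrifugation, dilutes it in neutral binding buffer such as PBS, and filters it. She equilibrates the protein G column and loads less than its stated capacity, remembering that serum contains several milligrams of IgG per millilitre or more. She collects the flow-through and washes until the absorbance at 280 nm returns to baseline.

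Next she elutes with 100 mM glycine, pH 2.7, into tubes already containing enough 1 M Tris, pH 9, to neutralise each fraction. Prolonged acid exposure can harm antibodies, so she mixes them at once. She then pools the peak and exchanges it into PBS.

Finally, she compares the load, flow-through and eluate. On a reducing gel, the eluate should show heavy and light chains near 50 and 25 kDa, with little albumin. If a heavy-chain blot shows much IgG left behind, she reloads the flow-through in case the column was full. She checks for aggregates by size exclusion, measures the concentration, and confirms that her anti-bat detection reagent recognises the product, because those reagents vary. Her standard is then ready to aliquot.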